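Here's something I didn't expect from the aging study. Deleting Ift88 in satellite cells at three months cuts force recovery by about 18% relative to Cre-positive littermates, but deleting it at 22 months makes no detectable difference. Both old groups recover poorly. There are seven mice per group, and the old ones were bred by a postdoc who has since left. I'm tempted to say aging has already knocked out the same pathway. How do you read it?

Your idea is plausible, but I'd first suspect that the old cohort couldn't reveal an effect.

- Seven variable old mice can easily hide 18%, especially with recovery near the floor. See whether the confidence interval includes that deficit, and test the age by genotype interaction.
- Deletion may have failed. Regenotype the inherited mice, check their tamoxifen records, and measure recombination in stored tissue.
- The old Cre-positive controls may include flox/+ mice. Losing one Ift88 copy can reduce ciliation and regeneration, narrowing the gap by an uncertain amount. Check that both ages used +/+ controls, and analyze heterozygotes separately.

The most telling next step is to stain young and old muscle for Pax7, ARL13B and a centrosome marker. If old +/+ controls have already lost most of their cilia, your idea gains support. If both old groups retain them, suspect failed deletion. If only knockouts lack them, try a milder injury or later endpoint with more mice.

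For now, report "no detectable additional deficit at 22 months."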